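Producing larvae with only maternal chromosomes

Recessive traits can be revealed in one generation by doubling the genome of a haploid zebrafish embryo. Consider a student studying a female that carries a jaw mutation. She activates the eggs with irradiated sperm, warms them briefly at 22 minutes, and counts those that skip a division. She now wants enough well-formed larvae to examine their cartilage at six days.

A skipped division signals doubling, but says little about heat injury. Most cleanly stalled embryos can still be malformed or dead the next day, and whether they paused at one cell or two does not settle their fate.

What matters is the stage exposed. Tolerance is low while pronuclei converge, highest for about two minutes between fusion and prophase, and low again as mitosis begins. A weaker recovery comes near metaphase. At 28 °C the best moment is around 18 minutes, which the traditional starts of 13 and 22 minutes both miss.

The student should therefore apply 42 °C for two minutes from minute 18. Because support for this timing is limited and stages shift, she should also find the end of fusion in unheated embryos stained for DNA, α-tubulin and γ-tubulin. She then tests starts two minutes apart around it, alongside the traditional ones, in several clutches.

For each start, she multiplies the fraction stalling cleanly, the fraction of those normal at one day, and the fraction of those inflating swim bladders. Fifty chromosomes and no paternal marker confirm gynogenetic diploids.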